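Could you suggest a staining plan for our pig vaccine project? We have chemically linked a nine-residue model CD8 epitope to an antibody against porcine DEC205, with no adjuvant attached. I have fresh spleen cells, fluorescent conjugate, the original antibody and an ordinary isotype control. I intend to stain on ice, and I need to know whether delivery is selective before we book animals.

Make one more reagent first: the isotype carrying a similar amount of your peptide. Short epitopes can attach conjugates to dendritic cells independently of the antibody. Ice does not prevent this, and your ordinary isotype would miss it.

Titrate both conjugates and the original antibody from about 0.3 to 120 nM on DEC205-high and DEC205-low cells. At a subsaturating dose, compare no competitor with a 15-minute pretreatment using 100 µg/ml unlabelled anti-DEC205, 15 µM free peptide, or both. For each population, divide the drop in median fluorescence by the unblocked signal above background.

Suspect the peptide if receptor blockade leaves signal behind and free peptide largely clears the isotype conjugate. Then switch to a longer peptide or, ideally, a genetic fusion of the whole antigen, and confirm that receptor blockade becomes complete.

This effect is known from a single epitope in mice, so yours may be unaffected. Either way, include the loaded isotype when you measure uptake and priming in pigs, because staining cannot reliably predict them.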